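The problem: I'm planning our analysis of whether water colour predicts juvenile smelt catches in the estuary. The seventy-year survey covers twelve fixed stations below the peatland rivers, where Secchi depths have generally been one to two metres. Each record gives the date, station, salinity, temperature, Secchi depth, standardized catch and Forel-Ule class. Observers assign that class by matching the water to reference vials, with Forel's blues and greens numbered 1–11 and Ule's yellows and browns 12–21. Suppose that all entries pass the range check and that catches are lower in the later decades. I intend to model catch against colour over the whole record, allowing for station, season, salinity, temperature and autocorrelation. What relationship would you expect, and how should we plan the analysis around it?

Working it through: My first thought is that browner water will go with fewer smelt, since peatland rivers can brown over decades and darker water could hamper feeding. But catches are lower later, so anything that raises the recorded class over time would give that result. What else might do it?

Shifts in sampling season or freshwater influence could, though your season, station and salinity terms largely cover those. Disagreement between observers should mostly blur a relationship. The instrument bothers me more, because the scale consists of two sets of vials. An observer carrying only Forel's set could never record above 11, however brown the water, and one numbering Ule's vials separately would also write down low values. Either would pass the range check. If the survey later adopted the combined scale, unchanged water would appear to brown as catches fell, and allowing for autocorrelation wouldn't repair that.

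I don't know that this happened, so can the records tell us? From general knowledge of such waters, I'd expect a peat-fed estuary with Secchi depths of one to two metres to sit mostly in the yellows and browns. Years with nothing above 11 would therefore be suspicious. Real browning from green to brown should generally reduce Secchi depth and be strongest at the fresher stations. A change of kit should instead produce a ceiling that suddenly lifts, with higher classes at the same Secchi depth and salinity.

So before fitting catches, I'd plot colour against Secchi depth by year and station. If that ceiling appears, restrict the colour model to the period when the full scale was evidently in use, since a capped reading can't be converted back. Secchi depth can still cover all seventy years as a measure of clarity. I'd also include a smooth year term, because even real browning could merely coincide with a decline caused by fishing or habitat loss.

I expect a negative association across the raw record, and think it more likely than not to shrink substantially in that analysis. Only the part that survives deserves an ecological interpretation.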